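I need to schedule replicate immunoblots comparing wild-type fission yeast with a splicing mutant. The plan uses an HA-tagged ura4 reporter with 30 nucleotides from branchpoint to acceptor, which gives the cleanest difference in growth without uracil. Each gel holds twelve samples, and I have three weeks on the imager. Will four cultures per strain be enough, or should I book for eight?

Either number assumes that there will be a band to measure, and my only evidence is that the cells function. Where a small amount does the job, function is no guarantee of abundance. The receptor US28 can signal strongly when it is invisible on a blot, probably because very little is needed to drive its pathway near the limit.

Wild type could be growing on an equally invisible amount of Ura4. Then eight replicates would just measure background more precisely, and I'd report a small defect or none.

So the first week goes to finding a reporter for the blot, which needs more splicing than the plates do. I'll run spacings of 12, 16, 21 and 30 in both strains, eight lanes in all, with 12 showing that detection works. I want wild type well above background and the mutant clearly lower, likely around 21, even if both grow. The 30 construct stays for plates. Then I'll blot four cultures per strain with the chosen reporter, and let their scatter decide whether I need more.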